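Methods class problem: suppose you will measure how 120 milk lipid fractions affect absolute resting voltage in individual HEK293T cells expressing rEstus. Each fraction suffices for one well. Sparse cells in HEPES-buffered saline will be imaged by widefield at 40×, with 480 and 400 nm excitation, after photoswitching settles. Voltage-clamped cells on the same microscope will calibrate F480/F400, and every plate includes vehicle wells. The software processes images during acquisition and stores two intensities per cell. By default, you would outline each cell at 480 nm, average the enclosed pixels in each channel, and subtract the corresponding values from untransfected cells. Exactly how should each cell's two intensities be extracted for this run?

The calibration converts a ratio to voltage only if screened and clamped cells contain comparable proportions of voltage-sensitive light. Taking the ratio cancels expression level, using one microscope matches the optics, and waiting deals with photoswitching. Sparse plating limits light from neighbors.

Whole-cell averaging, however, includes sensor in internal membranes, which does not report plasma membrane voltage. A constant internal share would be absorbed by calibration, and random variation would average out in a population. Here individual voltages are wanted, and lipids may also alter trafficking, so that share matters. A peripheral band reduces it, although widefield blur prevents complete exclusion.

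Subtracting untransfected cells assumes that their background matches that of the measured cells. Milk lipid fractions may scatter light or contain fluorescent oxidation products, particularly under 400 nm excitation, and these may partition into cells. Vehicle wells cannot reveal this, and no fraction remains for a separate blank well. The blank must therefore come from the treated well itself. Because only two numbers are stored, neither error can be repaired afterward.

Each cell should accordingly be outlined at 480 nm, and a band of fixed width, roughly 1 µm as a starting estimate, placed on its membrane rim, excluding the interior and adjoining bright puncta. The identical pixels are averaged in both registered channels. From each mean, subtract the nearby cell-free background, then the mean rim autofluorescence of untransfected cells in the same well, itself corrected for local background. If the culture is uniformly expressing, parental cells must be mixed in at plating. These two corrected means are stored, and the clamped calibration cells are processed identically.

The default carries a substantial risk of recording internal sensor or lipid fluorescence as voltage, so this run should use membrane-band intensities with same-well background subtraction.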